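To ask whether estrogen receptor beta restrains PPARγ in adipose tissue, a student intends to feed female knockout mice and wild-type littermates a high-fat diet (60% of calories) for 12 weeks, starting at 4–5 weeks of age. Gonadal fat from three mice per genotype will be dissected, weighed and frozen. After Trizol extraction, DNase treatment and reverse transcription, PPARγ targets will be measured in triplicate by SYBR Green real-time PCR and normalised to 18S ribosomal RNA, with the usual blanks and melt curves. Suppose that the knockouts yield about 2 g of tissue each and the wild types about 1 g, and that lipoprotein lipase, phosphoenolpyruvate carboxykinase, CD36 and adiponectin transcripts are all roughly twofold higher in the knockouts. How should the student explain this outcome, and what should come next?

The outcome supports the idea that estrogen receptor beta restrains PPARγ. Removing the receptor would increase PPARγ activity, raising its target transcripts and promoting fat storage.

Could the extra fat itself explain the expression? Normalising to 18S removes the effect of tissue quantity, and although obesity can raise CD36, enlarged fat depots usually express less adiponectin and phosphoenolpyruvate carboxykinase. A twofold rise in all four targets therefore fits greater PPARγ activity much better than adiposity alone.

Next, the student should confirm the result in more mice, measure PPARγ abundance and promoter occupancy, and test whether restoring the receptor or inhibiting PPARγ in knockout adipocytes brings these transcripts back down.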